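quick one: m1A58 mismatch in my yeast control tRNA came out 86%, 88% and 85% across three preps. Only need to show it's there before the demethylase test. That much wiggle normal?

Yes, that's normal. A three point spread across independent preps is tight, and 85 to 88% mismatch is a clear m1A58 signal. Go ahead with the demethylase test, running a mock treated aliquot of the same RNA alongside so you can attribute any drop to the enzyme.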